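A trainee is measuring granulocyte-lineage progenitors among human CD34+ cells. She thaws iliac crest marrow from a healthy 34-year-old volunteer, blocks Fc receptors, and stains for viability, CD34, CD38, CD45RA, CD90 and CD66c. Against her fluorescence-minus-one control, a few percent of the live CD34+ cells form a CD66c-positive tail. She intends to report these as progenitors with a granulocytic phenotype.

Such a tail arises because marrow progenitors gain surface CD66c as they move towards the granulocyte lineage, while CD34 fades with maturation. Only a small group carries both at once.

**Question 1. When would reading CD66c as a sign of commitment be misleading?**

It misleads in human fetal liver at 16–22 post-conception weeks. There, CD66c and CD33 each cover a large part of the CD34+ compartment, so they must be mapped against stem cell markers before anyone uses them to classify or remove cells.

**Question 2. Does that concern apply to her sample?**

No, it does not. Her cells came from adult marrow, the setting in which the conventional interpretation belongs. A small positive tail is the expected pattern, and she has no reason to add a mapping pilot.

**Question 3. How should she obtain her result?**

She should gate live CD34+ singlets, keep her control-based threshold, and calculate 100 × CD66c-positive events ÷ all events in that parent gate. She can report this percentage as planned.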